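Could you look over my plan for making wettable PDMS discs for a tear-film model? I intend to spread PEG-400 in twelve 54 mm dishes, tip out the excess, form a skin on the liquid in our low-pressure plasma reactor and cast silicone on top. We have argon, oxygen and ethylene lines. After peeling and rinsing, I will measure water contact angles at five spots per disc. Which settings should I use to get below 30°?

The biggest change comes before the plasma: drain the dishes under vacuum for an hour. Tipping out the excess leaves too much PEG. On briefly drained layers deeper than about 50 μm, the skin forms incompletely, and your discs would repel water like bare silicone, at around 115°.

1. Activate each dish with Ar/O2 plasma so that the PEG spreads, then weigh it.
2. Add 2.5 g of PEG-400. Drain under vacuum for 60 minutes, with the opening facing downward at about 35°.
3. Reweigh. Depth is the remaining PEG mass divided by the floor area and by the density, 1.123 g/cm³. Expect 15–25 μm. Drain longer if you have more than 30 μm, which is about 77 mg in your dishes.
4. Treat with argon plasma at 50 W for 10 minutes.
5. Deposit about 200 nm of ethylene plasma polymer, using 16 sccm and 30 W for 1 minute at 0.2 mbar, then 9 minutes at 0.1 mbar. Confirm the thickness in your own reactor.
6. Repeat the argon treatment for 15 minutes, and look for a closed, matte skin.
7. Cast, cure, peel, rinse and measure your five spots.

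You can expect angles of about 20° or less. Keep the full ethylene coating, since a 50 nm film wets only moderately and an Ar/O2 skin stays patchy even on well-drained PEG.

Why the draining helps is unsettled. Shallow liquid may let the skin's wrinkles rest on the dish floor, or the vacuum may remove gas or water that would disrupt the skin. These steps work in either case, whereas reaching the same depth without vacuum might not.

Strong wetting lasts at least a week but fades over months, so book the tear-film work for the week after casting, and give all twelve dishes their full hour under vacuum.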